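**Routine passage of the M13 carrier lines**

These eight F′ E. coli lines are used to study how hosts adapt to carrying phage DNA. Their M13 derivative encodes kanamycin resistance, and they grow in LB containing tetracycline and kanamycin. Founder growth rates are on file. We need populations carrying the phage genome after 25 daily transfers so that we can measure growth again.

1. Confirm that the medium contains kanamycin. Unselected M13 can disappear during passage and may need about 1% uninfected ancestor added daily. Here, cells that lose the genome also lose resistance, so they cannot take over.
2. Transfer 2 µl into 198 µl of fresh medium daily, as usual. Add no ancestor, because selection already maintains carriage.
3. Confirm phage genes by PCR at the end, then measure growth. If you also need virions, spot filtrate on a susceptible lawn, because resistance does not guarantee particle production.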